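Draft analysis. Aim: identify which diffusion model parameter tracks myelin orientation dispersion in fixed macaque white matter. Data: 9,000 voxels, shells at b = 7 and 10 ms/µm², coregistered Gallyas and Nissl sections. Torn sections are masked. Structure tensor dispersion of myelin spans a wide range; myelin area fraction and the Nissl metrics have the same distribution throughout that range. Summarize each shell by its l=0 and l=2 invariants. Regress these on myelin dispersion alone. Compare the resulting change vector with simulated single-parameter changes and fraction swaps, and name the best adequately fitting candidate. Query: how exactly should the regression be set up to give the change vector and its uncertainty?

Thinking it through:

Can dispersion stand alone as the predictor? I would worry if myelin amount or cell density changed along with it. The slope would then mix several tissue changes. But both have the same distribution across the range, so adjusting should barely move it. Tears could mimic disordered fibers, but they are masked.

Does taking invariants change anything besides removing fiber direction? The l=2 magnitude picks up a positive noise bias when anisotropy is weak. That could flatten the most dispersed end. I expect a small effect in white matter, where these shells usually retain good signal after fixation. What about registration error and the flat view a section gives? Random error in one predictor shrinks all slopes by about the same factor. The direction of the vector should survive, and direction is what identifies the candidate.

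So how would I fit it? I would build a response matrix of 9,000 rows and four columns, holding both invariants at both shells. Their definitions and normalization should match the simulations. The design matrix holds an intercept and centered dispersion. Multivariate least squares gives four slopes. Multiplied by a modest dispersion step, they form the change vector. The intercepts give the baseline signal around which to simulate.

What is the uncertainty? With independent voxels, the slope covariance would be the four by four residual covariance divided by the sum of squared centered dispersion values. Neighboring voxels are correlated, though. I would resample spatial blocks wider than the residual correlation length and refit all four responses together. The full covariance of those vectors then weights the comparison. Each candidate gets a fitted amplitude, and its remaining Mahalanobis distance measures both rank and adequacy.

I am fairly confident the draft is sound. Go ahead with the single predictor regression, using the block bootstrap covariance.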